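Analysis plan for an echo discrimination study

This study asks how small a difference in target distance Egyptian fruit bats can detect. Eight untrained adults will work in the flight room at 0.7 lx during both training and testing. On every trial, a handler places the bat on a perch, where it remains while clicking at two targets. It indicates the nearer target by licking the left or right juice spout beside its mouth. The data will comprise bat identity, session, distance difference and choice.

Estimate each bat's threshold from sessions run after its performance has stabilized, keeping 0.7 lx throughout as proposed. For this study, stable performance will mean at least 80% correct choices on the easiest target pair on two consecutive days.

An initial stage in a lit room is advisable when naive fruit bats have to find a distant perch, because they may fail to learn its location in dim light. Here the handler puts them on the perch and both spouts are within reach. There is no location to find by flying, so that stage is unnecessary.

Randomize the side of the nearer target and interleave the distance differences. For each bat, fit a binomial psychometric curve with chance fixed at 50% and a small allowance for lapses. Report the difference giving 75% correct choices, with a confidence interval obtained by resampling sessions. Examine side biases, and list any animals that never qualified. Because this illumination does not guarantee that vision is excluded, describe the results as thresholds measured in dim light.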